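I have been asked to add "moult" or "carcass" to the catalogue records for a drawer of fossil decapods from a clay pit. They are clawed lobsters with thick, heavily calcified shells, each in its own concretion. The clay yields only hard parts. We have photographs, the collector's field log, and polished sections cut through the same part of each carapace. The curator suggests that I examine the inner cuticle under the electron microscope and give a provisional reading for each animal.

The reasoning behind the request is that decapods resorb inner cuticle before moulting, so a shed shell may have lost lamination that a dead animal keeps. I should check that this suits my material. It fails in thin-shelled prawns, whose moults can keep even the fine inner laminae, possibly because lightly calcified animals resorb less. For those I would need muscle, or its verified absence in beds that routinely preserve it.

These are thick-shelled, heavily calcified lobsters, the kind of animal the criterion came from. I will go ahead as the curator suggests.

First, I will identify the outer and inner faces on each section and make sure the full thickness is present. The polished sections help, since fractures are uneven and their layers tend to separate.

Second, I will image the endocuticle at matching magnifications and score the lamination as intact, lost or unreadable. Where mineral alteration has erased structure throughout the shell, I will score it as unreadable, because that loss says nothing about moulting.

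Third, I will score disarticulation from the photographs without looking at the cuticle scores. A displaced or missing carapace on an otherwise articulated body suggests moulting, provided the field log supports quiet water and rapid burial. The lamination criterion rests on little material even in lobsters, so this gives me a useful independent check.

Fourth, I will enter "probable carcass" where lamination is intact and the arrangement of the body agrees, and "probable moult" where inner lamination is lost and the arrangement agrees. Conflicting or unreadable specimens will stay indeterminate. I will give no weight to thinning or inner-surface abrasion, which are inconclusive, or to missing muscle, which this clay would not preserve anyway.

Finally, I will write the supporting evidence beside each entry. I can book the microscope now.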